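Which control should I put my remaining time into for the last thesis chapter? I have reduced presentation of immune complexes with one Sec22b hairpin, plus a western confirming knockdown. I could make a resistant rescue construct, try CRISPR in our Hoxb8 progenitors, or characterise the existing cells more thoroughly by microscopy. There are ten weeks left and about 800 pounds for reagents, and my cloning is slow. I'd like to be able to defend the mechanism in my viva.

I'd choose CRISPR in your Hoxb8 cells. Sec22b hairpins can have off-target effects, so examiners will ask about specificity, which microscopy can't establish.

1. In weeks one to three, electroporate Cas9 with two synthetic guides separately, plus a non-targeting control. This avoids cloning and should roughly fit your budget, but get quotes.
2. By week five, differentiate the bulk pools and confirm protein loss by western.
3. By week eight, run three immune complex titrations with uptake, Fc receptor and peptide controls, leaving a fortnight spare.

Add your hairpin to the knockouts too, since any further drop suggests an off-target effect. If you lack an electroporator or editing fails by week three, buy the resistant construct ready-made. Either route can establish a requirement for Sec22b, but present the trafficking mechanism as a model. Knockdown may also deplete IRAP storage endosomes, which could impair presentation independently of ER delivery. If you can borrow antibodies, stain IRAP and syntaxin 6 alongside Sec22b in knockdowns, knockouts and controls.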